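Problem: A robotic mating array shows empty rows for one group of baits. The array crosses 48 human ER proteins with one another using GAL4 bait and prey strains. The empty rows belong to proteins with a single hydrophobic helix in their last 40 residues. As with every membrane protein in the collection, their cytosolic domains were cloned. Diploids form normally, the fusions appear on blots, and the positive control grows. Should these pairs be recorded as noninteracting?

Not yet. Removing a tail anchor can erase an interaction, because that region may form the binding surface or position the partners. Intact tail-anchored ER proteins can give selective GAL4 signals despite the reporters being nuclear.

Rebuild these entries as full-length proteins through their native stop codons, with GAL4 domains at the N-terminus. Make these the primary baits and preys, and array the existing deletions beside them. Include an unrelated tail-anchored ER protein to expose stickiness. Evidence comes mainly from a few plant proteins, so let this comparison decide each pair.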